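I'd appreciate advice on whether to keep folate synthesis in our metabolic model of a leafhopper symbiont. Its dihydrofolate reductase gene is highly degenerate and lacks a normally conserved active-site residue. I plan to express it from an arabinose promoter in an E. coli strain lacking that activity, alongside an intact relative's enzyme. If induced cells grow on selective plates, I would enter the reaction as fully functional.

Induced growth might overstate what your enzyme can do. BioV stripped of its catalytic serine still rescues E. coli ΔbioH, but only when induced. Possibly the cells need very little biotin, or possibly another serine fills in.

Plate both constructs and empty vector on selective glycerol medium with and without arabinose, adding supplemented viability controls. Provided the intact enzyme complements uninduced, judge yours there. If yours grows too, keep the reaction. If it needs arabinose, enter it as potentially impaired and assay the purified protein before crediting the symbiont with folate production.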